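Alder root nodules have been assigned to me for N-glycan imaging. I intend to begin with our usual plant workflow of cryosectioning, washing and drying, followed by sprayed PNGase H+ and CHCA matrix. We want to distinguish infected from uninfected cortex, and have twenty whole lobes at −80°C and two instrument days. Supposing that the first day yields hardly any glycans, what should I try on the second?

I would be tempted to use more enzyme or a longer digestion. But those change a late step, and earlier on the sample passes through liquids with nothing tying its proteins down. If a substrate has washed away, extra enzyme cannot recover it, and if drying has shut it off, extra enzyme may do no better. I could spend my last day tuning the spray and decide, falsely, that alder has too little glycan to image.

In soybean nodules, frozen sections can give nothing while fixed ones work, probably because of such loss or poor access. Alder is a different plant, and other groups' results are mixed, so this is a lead that needs testing.

My next attempt will be formalin fixation and paraffin embedding, and I'll start now so that the blocks are ready. Intact frozen lobes get 24 hours in 10% formalin before processing and cutting at 7 µm. After dewaxing and rehydration come 30 minutes of steam in citraconic buffer near pH 3, then the desiccator. I must leave out the water exchange, as PNGase H+ wants a pH near 2.6. I'll run a cryosection alongside, and if both are blank, check fixation, retrieval and acidity first.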